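It is easy to read a small p-value as proof that an auditory brain nucleus responds more strongly in people with tinnitus. Yet a difference found with hand-drawn outlines can vanish with a template outline, for unknown reasons. Statistics calculated under one analytical choice leave out the uncertainty of the choice itself.

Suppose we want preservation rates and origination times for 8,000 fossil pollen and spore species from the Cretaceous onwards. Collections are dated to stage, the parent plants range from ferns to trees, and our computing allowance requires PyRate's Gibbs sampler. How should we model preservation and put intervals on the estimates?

Any interval from a single chain is conditional on that chain and its sampler, and will be too narrow if another would land elsewhere. Here the chain corresponds to the outline, and its credible interval to the persuasive p-value.

The analogy cannot identify the risky setting, which is known from large marine datasets. There, combining Gibbs sampling with Gamma heterogeneity among lineages (-mG) can leave every replicate looking converged while their preservation rates differ greatly, probably because of poor mixing. Such varied plants invite -mG, so suspect the same failure, with spurious peaks or troughs in preservation.

Two outlines may both be defensible, but chains sampling the same posterior ought to agree, so reporting both is no cure. Select the preservation model with -PPmodeltest and run ten age-randomised replicates without -mG, acknowledging the omitted variation. Extend them until every effective sample size exceeds 200, then superimpose their rates before pooling. On a subset, Metropolis-Hastings should give nearly identical estimates. Restore -mG only if long independent chains on identical ages agree with it included.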